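Can an assay make the molecule that it discovers? Iron is routinely added to oxygenase reactions to support catalysis. When the product contains a peroxide ring, the supplement can leave an isomer in its place, probably by splitting the oxygen–oxygen bond, and the enzyme is credited with the wrong reaction.

Similarly, when transfer RNA is digested, certain modified uridines emerge partly as a heavier species, probably made as the enzymes cut resistant dinucleotides, so the expected nucleoside reads low. In each case, a helper seems to do unrequested chemistry.

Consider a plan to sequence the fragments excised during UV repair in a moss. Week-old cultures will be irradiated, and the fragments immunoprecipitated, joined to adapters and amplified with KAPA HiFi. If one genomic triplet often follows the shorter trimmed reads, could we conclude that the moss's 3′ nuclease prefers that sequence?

Here the helper is the polymerase, and the nuclease may receive the credit. KAPA HiFi can amplify fragments that missed 3′ ligation, probably by priming on insert bases matching the 3′ adapter's start. Trimming transfers those bases to the apparent flank, creating both a motif and a cut too near the lesion. Whether this happens in the moss needs checking.

Compare the triplet with the adapter's first three bases, and plot its enrichment over chance by read length. If it matches and peaks in short reads, discard every read that it immediately follows, and exclude equivalent background sites. Only then test the remaining ends for a preference, still distrusting motifs that resemble the adapter.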